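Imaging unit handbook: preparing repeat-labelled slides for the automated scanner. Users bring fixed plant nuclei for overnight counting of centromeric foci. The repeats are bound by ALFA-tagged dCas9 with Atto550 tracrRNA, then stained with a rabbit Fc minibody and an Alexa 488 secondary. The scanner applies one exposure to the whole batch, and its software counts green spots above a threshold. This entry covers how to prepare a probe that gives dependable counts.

Use dCas9 with six ALFA tags at each terminus.

1. Check the plasmid map first. Signal scales almost proportionally from three to twelve total tags, so the cautious choice of three per terminus halves brightness and can leave spots below threshold.
2. Reject twelve per terminus, which weakens labelling and raises background. Keep the five-residue glycine-serine linkers for consistency, although they add no measurable signal.
3. Bind the complex, wash, post-fix and block, so that it stays in place during staining.
4. Apply minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber. Wash three times for five minutes in PBS to remove unbound reagent.
5. Apply secondary at 1:100 for one hour at 37°C to supply the fluorescence. Wash, dehydrate, air-dry and mount with DAPI.
6. Titrate antibodies against a no-guide slide, because these dilutions are only starting points.
7. Confirm that green spots overlap red ones, and compare brightness with your previous probe at equal concentration. The supporting evidence is limited to an abundant plant repeat.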